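Dear colleague,

Seeing coated nanoparticles capture hardly any protein, you might hastily decide that they lack the chemical hooks meant to catch it. Yet the hooks can all be present, probably submerged among polymer chains as long as their tethers. A shorter coat improves capture.

Blots can deceive similarly. When a protein complex withstands detergent, one antibody may find its phosphate site while another finds nothing until the complex is dismantled, presumably because of leftover folding. Both cases invite us to mistake unreachable for missing.

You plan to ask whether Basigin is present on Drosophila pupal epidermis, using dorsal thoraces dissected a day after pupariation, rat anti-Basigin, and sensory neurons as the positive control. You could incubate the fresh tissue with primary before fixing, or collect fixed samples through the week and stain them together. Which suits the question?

The second option lets processing change the target's surroundings before binding, which can put sites out of reach. Fixation might act like the polymer coat, and your neurons like the one phosphate that still shows. In larvae, fixed-first neurons and neuromuscular junctions stain while Basigin-bearing epidermis stays dark. The cause is unknown, and I only suspect it in pupae, but you could announce a developmental loss that never occurs.

Choose the first option. Try primary at 1:100 in detergent-free saline for 15 minutes, rinse three times, then give 18 minutes in 4% paraformaldehyde. Use Tween-20 rather than Triton afterwards with this antibody. To learn whether order matters in pupae, image a few fixed-first and no-primary thoraces at the same settings, comparing the epidermis itself.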